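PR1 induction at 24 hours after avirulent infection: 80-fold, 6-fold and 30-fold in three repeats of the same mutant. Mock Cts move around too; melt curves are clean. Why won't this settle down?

Most likely your mock baseline is causing the swings. Uninduced PR1 is very low and easily disturbed, and a shift of under four cycles in the mock would explain your whole range. Compare PR1 Ct minus reference Ct across repeats, separately for mock and infected samples, to see which is moving.

- If only the mocks vary and their Cts are above about 33, you're probably seeing detection noise, especially if technical replicates disagree. Use more cDNA and check a no-RT control.
- If the mocks vary but technical replicates agree, some plants were probably already induced. Use unstressed, pest-free plants of one age, infiltrate gently and include untreated leaves. If only the mutant does this, it may have variable basal defence.
- If infected samples vary too, suspect dose or timing. Plate the inoculum, harvest at the same hour, and lower the dose if leaves are collapsing (OD600 0.001 to 0.005 is typical for Pseudomonas).
- If the reference moves by more than a cycle at equal input, check RNA quality and normalise to two genes, such as PP2AA3 and UBC21 in Arabidopsis.

Next time, run wild type alongside, with three or four biological replicates per treatment. Plot mock and infected expression separately, and analyse delta Ct with experiment as a block. Your existing data may look much steadier that way.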